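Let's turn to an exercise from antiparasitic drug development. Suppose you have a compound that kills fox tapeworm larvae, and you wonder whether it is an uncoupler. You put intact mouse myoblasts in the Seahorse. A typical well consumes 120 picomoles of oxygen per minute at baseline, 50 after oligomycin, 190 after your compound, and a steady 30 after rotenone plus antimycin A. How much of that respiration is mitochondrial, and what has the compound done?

Before you subtract anything, ask whether the last injection worked. In intact germinal layer cells from the fox tapeworm, Echinococcus multilocularis, one laboratory has reported that it does nothing. With a flat trace like that, you couldn't call the remainder non-mitochondrial. But we have mouse cells here, and they have fallen to a quarter of baseline, just where we expect mammalian cells to land. So we do the ordinary arithmetic.

Take 30 away from every reading. Basal mitochondrial respiration is 90. The leak that remains under oligomycin is 20. With the compound, mitochondrial respiration reaches 160. You have gained 140 while ATP synthase was blocked, and the inhibitors removed all of that gain, which places it in the respiratory chain.

That is how an uncoupler behaves. To make the case, compare it with solvent and FCCP wells, run a concentration series, and repeat the experiment independently. Then stain with TMRE to see whether membrane potential falls. If it does, you have good evidence of uncoupling in these myoblasts.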